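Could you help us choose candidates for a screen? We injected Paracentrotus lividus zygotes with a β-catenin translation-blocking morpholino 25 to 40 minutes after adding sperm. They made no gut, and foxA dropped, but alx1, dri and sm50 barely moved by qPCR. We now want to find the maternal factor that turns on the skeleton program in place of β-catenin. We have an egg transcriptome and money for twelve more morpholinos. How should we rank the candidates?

Hold the order until you have injected unfertilized eggs. The activator you are seeking is probably β-catenin made before your needle went in. Its translation surges at fertilization, and your reagent cannot remove the product. Around 20 minutes' worth is enough for near-normal skeletogenic transcript levels in this urchin. Endoderm takes hours of production, which explains the missing gut.

I would proceed this way:

1. Load eggs with your existing morpholino and then inseminate them. Keep some siblings uninjected and treat others on your old schedule.
2. Extract RNA near 10 and 15 hours to distinguish activation from maintenance.
3. Repeat your panel, adding tbr and gcm. Both injected groups should lose more than half their foxA and gcm, but only injected eggs should lose skeletogenic expression.
4. Stain for tbr RNA. After late injection, look for patchy cells stranded in the epithelium.

The short window is inferred from light-controlled knockdown, so this also checks that it holds for your injections. If the transcripts disappear after egg injection, you have no reason to screen for a substitute activator.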